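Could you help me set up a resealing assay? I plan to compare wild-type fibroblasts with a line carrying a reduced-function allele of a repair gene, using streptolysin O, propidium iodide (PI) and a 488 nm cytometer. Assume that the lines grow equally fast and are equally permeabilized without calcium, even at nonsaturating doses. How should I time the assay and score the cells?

Most people would worry about unequal wounding, but your calcium-free comparison covers that. I would think about sorting a possibly weak effect into two bins. When the dividing line is chosen to catch full-blown cases, mild ones land among the normals. Fly screens based on PCR band size can miss mutants this way: a line lacks the protein, possibly through a small regulatory change, but its band looks ordinary.

Your allele may leave cells only slightly permeable. A gate in the valley between peaks would call them repaired and make the allele seem harmless. Reports from different labs conflict, so see whether your mutant shows a right-shifted dim peak or an intermediate population.

Bind toxin on ice for five minutes across 50–300 ng/ml. Warm to 37 °C with calcium for one to two minutes, chill, and then stain for five. Include a five-minute recovery too, but don't rely on it at one mild dose, where slow cells may catch up. Gate at the 99th percentile of each line's live no-toxin peak, and report the percentage above that fixed gate at every dose.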